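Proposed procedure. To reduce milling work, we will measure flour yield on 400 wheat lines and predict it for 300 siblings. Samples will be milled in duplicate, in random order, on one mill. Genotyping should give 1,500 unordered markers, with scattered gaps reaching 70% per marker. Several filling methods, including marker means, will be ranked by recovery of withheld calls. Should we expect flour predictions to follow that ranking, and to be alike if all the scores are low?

Comments. Drift in the mill is the obvious worry, but randomised duplicates keep it from systematically favouring any family.

The weak assumption is that fidelity in the details foretells the quality of a summary built from them. A summary can gather up information that barely registers in any detail. Here the details are genotype calls, and the summary is how closely each unmilled line resembles the milled ones. Weak signals probably accumulate across markers, and errors shared by siblings may even reflect their kinship. Uniformly low scores could thus conceal real differences between methods, and good milling lines could be passed over.

Do not expect the rankings necessarily to agree. Under heavy missingness, recovery is at its poorest, yet multivariate imputation tends to gain most over means, even with median R² close to zero. The gain for flour yield could be substantial, small or absent, so it has to be measured.

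1. Impute the 700 lines jointly, excluding milling data and retaining fractional values.
2. Prepare random forest, expectation maximization and mean-filled versions.
3. Report withheld-call R² as genotype recovery only, and eliminate no method on it.
4. Cross-validate flour yield in the 400 milled lines, reusing the same repeated folds for every version, and predict the siblings with the winner.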